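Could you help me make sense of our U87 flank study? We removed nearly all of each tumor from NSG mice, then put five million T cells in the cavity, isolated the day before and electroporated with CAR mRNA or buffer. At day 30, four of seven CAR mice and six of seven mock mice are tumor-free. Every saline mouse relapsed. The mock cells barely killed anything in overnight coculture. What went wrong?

Most likely day 30 is too late to see your CAR's effect. Unexpanded human T cells placed on a tiny U87 flank remnant can clear it in most mice without any CAR. The cause is unsettled, but alloreactivity and the very high local effector-to-target ratio are candidates. This killing takes a week or more to show, so overnight coculture misses it, while CAR mRNA acts early and fades within about a week. Four of seven versus six of seven is well within chance.

Next time, make early tumor burden the primary endpoint. Image luciferase signal after resection and every two days through day 8, comparing change in log signal against same-donor mock cells. Keep remission secondary.

I'd check these in order:

1. Look for early separation in any first-week images.
2. Measure CAR expression and killing on days one, three and five. Consider activating and expanding cells for about five days before electroporation, which tends to improve CAR killing and reduce, though not abolish, mock clearance.
3. Test alloreactivity by coculturing mock cells with U87 for seven to ten days, with and without HLA class I blockade. Late killing that blockade reduces supports it.
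4. Review the surgical records for imbalance by day or surgeon. Next time, randomize after resection using residual signal.

Then pilot mock and CAR cells at roughly 0.5, 1 and 2 million to choose a dose and confirm the early window, which may differ with resting cells or single doses. Keep the saline arm, add an irrelevant CAR, and repeat with a second donor. If mock cells still mask the effect, try knocking out TRAC in both groups.

Keep following the current mice for late relapses, checking for human T cell expansion and weight loss, since unexpanded cells can cause lethal graft-versus-host disease.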